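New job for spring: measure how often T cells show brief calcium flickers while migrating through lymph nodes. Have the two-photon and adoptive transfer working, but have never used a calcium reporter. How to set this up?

I'd use Cd4-Cre Salsa6f donors. The GCaMP6f-tdTomato fusion lets you track in red, while the green/red ratio separates flickers from movement. Start breeding now.

1. Check responses in vitro with anti-CD3 crosslinking and ionomycin.
2. Transfer 3 to 5 million cells and image the next day at 920 to 940 nm, holding the node at 36 to 37°C.
3. Image one plane or a thin stack at 2 Hz or faster, since ordinary tracking stacks miss brief events. Cells should still move around 10 µm/min.
4. Report events per tracked cell-minute in about five mice, starting with a threshold three standard deviations above baseline. Count downward crossings to estimate false positives.

Retroviral delivery is quicker if activated cells suit your question. Dyes leak within hours, so keep them for pilots.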